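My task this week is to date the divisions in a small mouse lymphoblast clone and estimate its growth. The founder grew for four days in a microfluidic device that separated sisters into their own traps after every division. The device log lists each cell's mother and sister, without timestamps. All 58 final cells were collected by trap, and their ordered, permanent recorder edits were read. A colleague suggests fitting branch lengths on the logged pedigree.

Dating a fixed topology can exaggerate growth when that topology comes from clustering the edits, as with UPGMA, probably because misplaced cells force ancestors too early. Here the relationships were physically logged, independently of the edits, so there are no clustering mistakes to lock in. I'll follow the suggestion: fix the pedigree, set the origin to four days, and fit branch lengths with the sequential editing model under a birth-death prior. Every cell was read, so sampling is one. Then I'll report birth minus death with its interval.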